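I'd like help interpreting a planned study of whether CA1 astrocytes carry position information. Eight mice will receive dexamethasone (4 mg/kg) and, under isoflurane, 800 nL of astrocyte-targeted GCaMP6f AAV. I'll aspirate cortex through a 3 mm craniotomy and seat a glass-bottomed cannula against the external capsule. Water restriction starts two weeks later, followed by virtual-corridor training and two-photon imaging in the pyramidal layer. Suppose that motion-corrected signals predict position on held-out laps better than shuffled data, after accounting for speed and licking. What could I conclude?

Let's ask what separates the real data from the shuffle besides position. Astrocytic calcium is slow, and shuffling individual frames destroys that smoothness, making the null too narrow. However, smoothness alone cannot predict position on whole held-out laps, because the signal must recur at the same point in each. Circular shifts that preserve the time course deal with what remains.

Next, could something else recur with position? We have accounted for speed and licking, the main behavioural candidates and the main drivers of brain movement. Provided that adjustment allows for a calcium lag of seconds, a residual is unlikely to explain decoding along the whole track. Accuracy confined to the reward zone would suggest reward or arousal instead.

Finally, we are imaging virally transduced cells beneath an aspiration wound. The dexamethasone and isoflurane will be long gone, and sparing the external capsule leaves CA1 itself uncut, but some astrocyte reactivity may persist. That could change signal size and kinetics. It is shared by the real and shuffled data, though, and cannot by itself align calcium with location.

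We could conclude that CA1 astrocytic calcium signals in this preparation carry information about virtual position beyond that explained by speed and licking, assuming that routine histology confirms astrocyte-restricted expression. That would not show that astrocytes compute position or that the mouse uses their signal. They may be following nearby place cells, and separating location from visual cues or time since reward would require changing the corridor or moving the reward.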